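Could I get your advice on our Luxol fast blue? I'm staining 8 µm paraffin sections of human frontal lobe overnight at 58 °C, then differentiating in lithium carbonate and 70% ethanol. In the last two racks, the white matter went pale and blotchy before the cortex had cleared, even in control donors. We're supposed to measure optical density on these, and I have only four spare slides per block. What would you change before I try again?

I'd shorten and weaken the differentiation, since overdoing it is the likeliest cause. Work this out on non-study tissue before using your spares.

1. Make fresh lithium carbonate at 0.01%, down from the usual 0.05%. Give single slides 5 to 10 seconds, then 15 to 20 in fresh 70% ethanol. Stop in distilled water, since ethanol keeps removing dye, then inspect and repeat.
2. Check a slide before differentiating. If it's already patchy, suspect residual wax and use three fresh xylene changes of 10 minutes each.
3. If it starts out pale, make fresh, filtered 0.1% dye and seal the jar overnight.

For optical density, fix the timing, omit the counterstain, include a reference section in every rack and exclude the two failed racks. If staining stays uneven, measure PLP immunostained area instead.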